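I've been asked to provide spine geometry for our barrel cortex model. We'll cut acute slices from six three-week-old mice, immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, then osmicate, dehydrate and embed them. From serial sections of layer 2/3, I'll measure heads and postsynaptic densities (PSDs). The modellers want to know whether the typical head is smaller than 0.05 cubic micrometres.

That is an absolute threshold, so I can't just read the answer off my tracings. This preparation gives heads about a fifth narrower than high-pressure freezing, which could leave me with barely over half the volume. PSD length doesn't detectably change, so enlarging the whole reconstruction would be wrong too. Other labs get mixed results, which means I need evidence from our tissue before adopting a correction.

First I'll do the cheap thing and answer the question twice. One pass uses raw numbers. The other uses head length and diameter times 1.22 and volume times 1.81, with PSDs untouched. That volume factor assumes equal scaling on every axis and amplifies any linear error. If the median stays on the same side of 0.05, I'll report raw values and finish.

If it crosses, I'll dissect several mice in medium I've verified is isotonic. Within minutes, half of each sample goes into fixative and half is high-pressure frozen for freeze-substitution. With the labels hidden, I'll measure a few hundred head cross-sectional areas and PSD lengths per half.

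The histograms will overlap either way, so I want each mouse's frozen-to-fixed ratio of medians. Ratios tight around 1 mean I keep raw values. An unclear pattern means more mice. A consistent shift beyond the scatter means I fit k, the multiplier on fixed areas that minimizes χ² against the frozen distribution. Head lengths and diameters then get √k and volumes get (√k)³. PSDs get their own factor only if their lengths differ.

This won't tell me whether processing shrinks heads or freezing preserves dissection swelling, and matching frozen tissue isn't proven to improve a model. If the threshold verdict depends on scaling, I'll hand over both raw and calibrated volumes, or ×1 and ×1.81 if I can't get freezer time.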